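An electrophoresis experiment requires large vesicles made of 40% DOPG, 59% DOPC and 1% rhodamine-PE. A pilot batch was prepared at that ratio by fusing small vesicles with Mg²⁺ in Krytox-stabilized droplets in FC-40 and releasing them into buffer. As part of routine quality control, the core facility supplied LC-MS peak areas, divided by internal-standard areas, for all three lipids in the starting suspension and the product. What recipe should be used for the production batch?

Each standardized signal arises as a lipid's amount multiplied by its response factor and a sampling factor. Dividing final by initial signal cancels the response factor. Dividing that quotient by DOPG's cancels the shared sampling factors, leaving relative retention rᵢ.

A lipid supplied at fraction xᵢ therefore ends at

yᵢ = rᵢxᵢ/Σ(rⱼxⱼ).

The product matches the recipe only if all retentions are equal. Droplet fusion and release violate that condition: with DOPG at 1, expect DOPC and dye near one third. A 40% DOPG input then becomes 40/(40 + 60/3), or about two thirds, giving a more negative membrane.

Setting yᵢ equal to the target tᵢ makes xᵢ proportional to tᵢ/rᵢ. Since fractions sum to one,

xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

The provisional retentions give 40/(40 + 177 + 3), or 18.2% DOPG, with about 80.5% DOPC and the remainder dye. Substitute the facility's values, since one third reflects just one formulation.

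The derivation assumes that retention is independent of composition, which remains untested. Prepare mixes around the calculated value and confirm their final compositions by LC-MS.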